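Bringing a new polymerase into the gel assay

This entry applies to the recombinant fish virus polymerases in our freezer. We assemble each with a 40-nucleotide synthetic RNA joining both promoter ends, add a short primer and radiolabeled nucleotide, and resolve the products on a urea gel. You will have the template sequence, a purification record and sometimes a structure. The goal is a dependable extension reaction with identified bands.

1. Locate the template base at +1, the incoming nucleotide site, in a pre-initiation structure. Count from the 3′ end and note whether the next base is buried. The protein decides what can pair, so extra matches need not help.

2. Design the primer to end opposite +1. If there is no structure, order otherwise identical primers with overlaps of two and three, because seating differs among enzymes.

3. Begin with a mix lacking the NTP complementary to the +1 base, provided extension is still possible. Without a structure, treat base 2 as the provisional +1. A band here is only a baseline, since even a poorly seated primer may give one.

4. Add the omitted NTP in a second reaction, and use all four in a third. This is the deciding step. If the band vanishes instead of growing longer, shorten the overlap. The added NTP probably wins the +1 site from the primer.

5. Include a reaction without primer to reveal unprimed products. A blank lane neither proves the enzyme dead nor rules out competition, because an NTP can bind without starting a chain.

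6. Include a dinucleotide complementary to template bases 1 and 2. Its extension shows that the enzyme works and points to initiation as the fault.

7. Stall synthesis by leaving out one NTP, which checks the register. Expected length is primer length plus last position copied minus overlap. A 14-nucleotide primer overlapping by two and stopping after position 7 gives 19 nucleotides. Misincorporation may add bands about two nucleotides longer.

8. Allow for two long products about ten nucleotides apart in the complete mix. They may reflect stopping before the bound 5′ hook or reading through it.

The overlap effect rests on qualitative evidence from one enzyme, so repeat steps 3 and 4 for every new polymerase.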